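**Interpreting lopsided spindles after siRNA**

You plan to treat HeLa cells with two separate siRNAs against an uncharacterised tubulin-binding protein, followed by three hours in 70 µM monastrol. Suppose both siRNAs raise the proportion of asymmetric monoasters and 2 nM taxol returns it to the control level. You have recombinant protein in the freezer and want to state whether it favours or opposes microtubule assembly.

Report a role in spindle dynamics for now, and thaw the recombinant protein to determine its direction. A second siRNA cannot resolve this, because in HeLa cells the apparent overgrowth phenotype also results from losing DRG1, which favours assembly.

Begin with the conditions used for DRG1.

1. Mix 1 µM protein, 5 µM tubulin (one-fifth labelled) and 1 mM GTP. After 30 minutes at 37 °C, fix and inspect for filaments. Buffer and BSA controls should lack them. To look for inhibition, raise tubulin until controls assemble.
2. Assemble 12 µM tubulin with 1 mM GTP, without taxol, for an hour at 37 °C, with and without 5 µM protein. Chill on ice for 30 minutes, spin cold and compare pellets.
3. Put depleted and control cells on ice for an hour, then rewarm and measure prometaphase spindle volume, starting at time zero.

Findings differ among laboratories, so compare mitotic EB3 comet speeds with and without siRNA before claiming faster plus ends. State the protein's direction when the biochemical results agree with step 3.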